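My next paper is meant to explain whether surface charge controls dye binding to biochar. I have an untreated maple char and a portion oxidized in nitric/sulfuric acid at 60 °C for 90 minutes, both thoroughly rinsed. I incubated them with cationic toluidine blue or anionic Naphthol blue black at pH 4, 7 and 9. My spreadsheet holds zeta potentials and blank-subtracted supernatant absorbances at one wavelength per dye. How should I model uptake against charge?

Hold off on the model until you know those absorbances measure concentration. Oxidation this severe can leave even rinsed char shedding soluble fragments. The bands of both your dyes can then move some 35 nm to longer wavelengths, probably through binding in solution, though that mechanism is inferred. Your blanks cannot reverse this, so an apparent charge effect could reflect leaching.

For every char and pH, prepare a dye-free extract at your assay's dose and duration, centrifuge it and note any brown tint. Collect full spectra of the extracts, dye supernatants and dye-only controls. Subtract the extract spectrum and ask whether each band retains the control's position and shape within replicate variation. As a plausible but untested supplement, compare dye spiked into extract with standards in buffer.

Where shape and response hold, model 100 × (C0 − Cf)/C0 against charge, with C0 the control concentration and Cf the concentration remaining. Where they change, report that and omit the values. Moving to the new peak will not help, since bound and free dye may absorb differently. Those conditions need a validated alternative, such as extracting dye from the solid.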